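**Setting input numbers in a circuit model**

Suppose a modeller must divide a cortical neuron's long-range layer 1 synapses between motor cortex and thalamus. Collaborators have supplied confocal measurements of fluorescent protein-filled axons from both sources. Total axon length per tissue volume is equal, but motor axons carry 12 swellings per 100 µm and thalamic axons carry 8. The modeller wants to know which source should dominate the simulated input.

A 60:40 split assumes that swellings translate into synapses equally in both pathways. Yet swellings of any size can be non-synaptic, and synapses also occur between them. Anywhere from under a tenth to over a third of swellings may lack a synapse, and perhaps a quarter of synapses may be missed. These rough figures rest on sparse results that differ between labs, whether through pathway or method, so verify them locally.

For each source, match imaged axons to volume electron microscopy. Examine swellings to find the synaptic fraction, p, and search the shafts as well to find the fraction of presynaptic sites detected, s. Then calculate:

Sites per volume = swellings per length × (p / s) × axon length per volume.

The correction can change the winner. If p / s were 0.7 for motor axons and 1.2 for thalamic axons, their densities would become 8.4 and 9.6 per 100 µm.

Carry calibration and sampling uncertainty into the simulation. Where calibration is unavailable, report the raw densities and run the model across stated ranges of p and s, varied independently for each source. If dominance switches, these data leave the question open.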